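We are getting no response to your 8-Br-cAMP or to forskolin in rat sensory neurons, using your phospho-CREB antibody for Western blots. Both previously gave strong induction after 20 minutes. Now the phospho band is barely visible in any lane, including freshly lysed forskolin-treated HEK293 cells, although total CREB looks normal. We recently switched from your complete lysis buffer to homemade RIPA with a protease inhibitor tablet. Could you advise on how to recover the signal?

The likeliest cause is dephosphorylation during lysis, since protease inhibitor tablets usually contain no phosphatase inhibitors. Normal total CREB and the failed HEK293 control both fit.

- Supplement your RIPA with a phosphatase inhibitor cocktail, or 20 mM sodium fluoride, 10 mM beta-glycerophosphate and 2.5 mM sodium pyrophosphate. Lyse on ice and prepare new samples, as the old ones will not recover.
- To confirm, treat HEK293 cells with 10 µM forskolin for 20 minutes and compare your current RIPA, supplemented RIPA and direct lysis in hot SDS sample buffer. The last also suits small neuronal cultures.
- If all three remain faint, use freshly diluted phospho-CREB antibody in 5% BSA/TBST overnight at 4°C, with fresh secondary. Include a previously positive lysate, which would distinguish failed detection from failed stimulation.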